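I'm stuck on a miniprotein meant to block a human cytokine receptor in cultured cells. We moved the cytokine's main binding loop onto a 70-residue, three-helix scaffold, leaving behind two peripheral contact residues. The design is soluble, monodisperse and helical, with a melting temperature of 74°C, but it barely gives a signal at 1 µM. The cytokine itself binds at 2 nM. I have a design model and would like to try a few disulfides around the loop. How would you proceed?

Spread those disulfides over the whole bundle. Your measurements show that it folds, but its helices may sit at angles that distort the loop. In a simple model, apparent KD equals intrinsic KD divided by the fraction in the binding conformation. Tying stiff helices at their far ends may raise that fraction enough to improve binding more than tenfold, even in a protein as stable as yours.

First, find out what is achievable. Mutate the two omitted contacts in the cytokine and measure its KD. Use that as your target, since those residues may account for much of the 2 nM affinity.

Second, scan the entire model for interhelical pairs whose Cβ atoms are about 3.5–4.5 Å apart and which can form a disulfide with χ3 near ±90°. Reject any that replace receptor contacts or residues that shape the loop.

Third, order pairs from three locations. The one your current plan lacks uses only scaffold residues and joins the far ends of the helices entering and leaving the loop. Add one near the graft junctions and one from the loop to the remaining helix. This choice matters most, because a panel confined to the loop may omit your best binder.

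Fourth, measure every variant alongside the parent. Begin with a broad range, such as 5 nM to 50 µM, and follow with a separate twofold series centered on each estimated KD. Extend the dissociation phase so that you can fit slower off-rates.

Fifth, select on KD and off-rate, since a higher melting temperature does not establish the right geometry. Rule out disulfide-linked dimers by nonreducing SDS-PAGE and size exclusion. If a monomer shows a large gain, take it seriously, compare it with your target, and solve the complex structure if you can.

The evidence here is narrow and the mechanism is inferred, so the distant pair is a candidate to test. Expect less from any crosslink if the mutated cytokine binds as weakly as your parent design.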